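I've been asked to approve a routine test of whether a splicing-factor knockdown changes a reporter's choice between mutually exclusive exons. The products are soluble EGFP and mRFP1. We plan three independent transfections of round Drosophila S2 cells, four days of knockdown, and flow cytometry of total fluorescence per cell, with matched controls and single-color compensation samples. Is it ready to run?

I'm reducing each cell to one ratio, and that can go wrong if the signal is uneven and I sample only part of it. Larval fly motor neurons are a case in point: their terminals report a stronger preference for the dominant exon than their somata, and no one knows why. Mixing those sites can mimic a change in splicing.

For that to trouble me, there would have to be separate regions that I could sample unequally. These cells have no axon terminals, and the cytometer collects light from the entire cell. Wherever a fluorophore sits, it contributes to the total.

The plan can go ahead as written. I'll gate on live, single, expressing cells, apply the compensation, and compare red/green between knockdown and control, with transfections as replicates. There are no compartments to match.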